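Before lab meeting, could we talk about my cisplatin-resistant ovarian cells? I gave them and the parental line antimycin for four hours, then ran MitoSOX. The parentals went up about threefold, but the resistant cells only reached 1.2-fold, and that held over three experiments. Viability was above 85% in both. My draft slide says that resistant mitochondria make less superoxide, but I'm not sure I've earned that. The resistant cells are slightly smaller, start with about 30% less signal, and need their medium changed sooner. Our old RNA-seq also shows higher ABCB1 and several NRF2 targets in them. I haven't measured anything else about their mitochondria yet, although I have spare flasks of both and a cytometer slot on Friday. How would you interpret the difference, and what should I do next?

You've earned "resistant cells show a smaller antimycin-induced MitoSOX increase," so put that on the slide. My first suspect is ABCB1 exporting the dye, and possibly antimycin. Lower mitochondrial mass, potential or respiration comes next, followed by NRF2-driven antioxidant defenses.

On Friday, run both lines with vehicle or antimycin, with and without 100 nM tariquidar, added 30 minutes beforehand and maintained through staining. A restored response implicates efflux. In parallel, stain with 20 nM TMRM (including an FCCP control) and 100 nM MitoTracker Green, also with and without tariquidar, since both are exported too. Subtract each line's unstained background before calculating fold changes.

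If the gap persists with comparable loading, measure oxygen consumption and lactate, since faster medium exhaustion hints at glycolysis. In glycolytic cells, glucose can blunt the MitoSOX response to hours of respiratory inhibition. This doesn't hold everywhere and may not with antimycin alone, so check by repeating both lines' treatments with and without glucose, watching viability. If respiration is similar, test NRF2 knockdown.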